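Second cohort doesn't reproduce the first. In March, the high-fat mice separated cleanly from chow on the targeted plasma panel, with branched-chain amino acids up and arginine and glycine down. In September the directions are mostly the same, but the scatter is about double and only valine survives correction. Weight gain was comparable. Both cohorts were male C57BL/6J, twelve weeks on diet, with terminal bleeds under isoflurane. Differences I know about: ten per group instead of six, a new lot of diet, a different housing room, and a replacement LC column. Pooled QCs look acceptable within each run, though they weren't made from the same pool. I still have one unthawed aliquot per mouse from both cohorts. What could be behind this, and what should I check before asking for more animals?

My best bet is that September's collection was less uniform. Twenty terminal bleeds take longer than twelve, which widens the spread in time since feeding, isoflurane exposure and delay before spinning. Feeding state moves the branched-chain amino acids and glycine, while waiting, even on ice, can let arginase consume enough arginine to swamp a diet effect. Plot each mouse's deviation from its group mean against collection order. Low arginine with high ornithine and a steady sum suggests handling, and broader drift suggests feeding or anesthesia. Check this in both cohorts, since liver injury from high-fat feeding can raise plasma arginase and make equal waits affect the groups unequally.

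The column comes next. Shifted retention can move analytes into regions of ion suppression that vary between samples, which a pooled QC hides. Compare internal standard areas, peak integration and leucine and isoleucine separation between runs, especially for analytes without their own labeled standard.

Third is real biological variation from the room or diet lot. Look for clustering by cage, fighting, and a wider spread of weights despite similar means. Also, six mice give a poor estimate of variance, so March may have been luckily tight. Compare effect sizes with confidence intervals, because the same directions with fewer significant results may still be a replication.

After those checks, and once the column performs well on spare plasma, extract both cohorts' remaining aliquots together. Thaw once on ice, deproteinize promptly, use matched labeled standards and one shared QC pool, randomize the order, and freeze the leftover extract. If September tightens, its original extraction or run was responsible, and you can use the new values. If both cohorts are now noisy, suspect the current method. If March stays tight and September stays scattered, the difference is in the plasma, from either collection or the animals. March has been stored longer, so compare spreads and diet effects rather than absolute levels.

Then analyze all 32 mice with diet, cohort and their interaction in the model, allowing for unequal variance and cage. If that remains inconclusive, size a third cohort on September's variance, with staggered five-hour fasts, alternating groups, fixed anesthesia time and each tube spun and its plasma frozen immediately.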